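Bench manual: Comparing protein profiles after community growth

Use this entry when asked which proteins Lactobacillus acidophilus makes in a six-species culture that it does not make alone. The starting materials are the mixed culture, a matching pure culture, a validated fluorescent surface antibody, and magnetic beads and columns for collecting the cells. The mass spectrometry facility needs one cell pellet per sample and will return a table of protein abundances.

1. Bind antibody and beads, then wash out any serum, which inhibits trypsin.
2. Digest in 0.25% trypsin-EDTA for 15 minutes at 37 °C. Otherwise, adhering species survive column washing, and their proteins can resemble target responses. Labelling and capture can withstand this treatment.
3. Separate magnetically, then verify purity by plating and sequencing, because cytometry misses mixed clumps.
4. Wash in protein-free buffer to limit carryover.
5. Process the pure culture identically, because trypsin probably trims surface proteins and its effect on proteomics is unmeasured.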